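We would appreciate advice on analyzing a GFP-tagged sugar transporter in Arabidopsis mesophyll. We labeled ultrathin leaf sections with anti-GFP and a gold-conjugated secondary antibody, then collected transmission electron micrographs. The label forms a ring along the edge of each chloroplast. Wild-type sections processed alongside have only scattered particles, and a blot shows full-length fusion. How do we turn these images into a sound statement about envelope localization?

You can proceed with a standard particle count. Rings around chloroplasts are suspect when they are recorded as green fluorescence, because the organelle's own emission can imitate GFP at the envelope. That situation requires lifetime or spectral measurements. Your rings consist of gold particles detected with electrons, so autofluorescence cannot contribute and those measurements are unnecessary.

1. Sample fields systematically from a random starting point, using several independently prepared plants. Code the images so that the person counting does not know the genotype.

2. Define the compartments before counting. Include the envelope, stroma, thylakoids, cytosol, tonoplast and plasma membrane. The antibodies can place a particle roughly 20–30 nm from its target, so use a consistent band of about that distance on either side of each membrane.

3. Take particular care where chloroplasts press against the plasma membrane or tonoplast. This matters most for your conclusion, because a particle there could belong to either neighbor. Score such particles as ambiguous, and rely on stretches where the membranes are clearly separated.

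4. Divide particle counts by membrane length, or by area for compartments such as the stroma. Do the same for wild type, and compare densities using plants as the replicates.

5. Present a representative micrograph beside the wild-type control, with the densities and your blot. The blot supports the interpretation that the antibody is detecting the whole fusion.

If labeling is clearly enriched over wild type along the free stretches of envelope, report that the fusion localizes to the chloroplast envelope. Avoid choosing between the inner and outer membranes from these images alone, since they lie too close together for this labeling to separate reliably. Whether the protein carries sugar across the envelope is a separate question for a transport assay.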